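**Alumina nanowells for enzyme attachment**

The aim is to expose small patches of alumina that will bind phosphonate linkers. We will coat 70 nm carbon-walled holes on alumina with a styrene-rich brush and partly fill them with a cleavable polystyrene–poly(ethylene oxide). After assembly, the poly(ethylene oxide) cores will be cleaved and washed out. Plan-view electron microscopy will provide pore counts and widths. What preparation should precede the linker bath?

1. Establish where the pores end, since plan views cannot show that. Acid-cleavable polystyrene–poly(methyl methacrylate), underfilled into brush-coated 75 nm carbon holes on TEOS oxide, leaves tens of nanometers of polymer beneath its openings. Whether our polymer does so on alumina is an open question, but such a layer would keep linkers off the floor.
2. Cut a few washed holes and a brush-only template for transmission electron microscopy. The control separates coating residue from residue left by assembly.
3. If only a thin brush layer is present, use the normal short plasma clean, which is sufficient for that thickness.
4. If both samples contain thick material, improve the brush rinse and cut new sections, because the coating step is contributing.
5. If only the assembled holes contain it, apply directional oxygen for the measured thickness divided by the in-hole rate, plus overetch. Times borrowed from another polymer could leave the alumina covered.
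6. Verify that the walls survive, since oxygen attacks them too. Once the floor is exposed, start the linker bath.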